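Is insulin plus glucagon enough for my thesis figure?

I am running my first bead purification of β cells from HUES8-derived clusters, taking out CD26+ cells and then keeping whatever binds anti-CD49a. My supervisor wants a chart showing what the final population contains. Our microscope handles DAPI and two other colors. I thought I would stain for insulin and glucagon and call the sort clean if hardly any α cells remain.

Best answer: You could end up calling the sort clean when something like one cell in six is a δ cell. These can accompany β cells through both bead steps, and your stain would leave them blank. Replace glucagon with somatostatin, plate thinly, and score several hundred DAPI+ cells. Chart insulin-only (presumptive β), somatostatin-only (δ), double-positive and double-negative cells as percentages of all nuclei. Experience with δ carryover is mixed, so let your own counts decide whether the caption should read "β-enriched with δ cells."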